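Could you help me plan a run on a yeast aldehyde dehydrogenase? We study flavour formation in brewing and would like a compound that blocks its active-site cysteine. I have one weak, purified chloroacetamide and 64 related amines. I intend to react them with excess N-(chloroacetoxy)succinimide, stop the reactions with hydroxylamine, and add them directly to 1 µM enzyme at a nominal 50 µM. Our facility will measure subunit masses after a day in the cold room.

Each spectrum will come from enzyme that has spent a day with everything in the reaction well. Unquenched ester can acylate it, while the hydroxylamine that removes the ester can abolish some proteins' signal altogether. The evidence comes from a narrow group of deubiquitinases, and even close relatives differ, so your enzyme needs its own check.

1. Prepare a reaction without amine and quench half. Incubate enzyme with each half, with hydroxylamine only, and with DMSO only, exactly as you would in the screen.
2. Ask the facility for absolute intensities along with masses.
3. Keep the quench at that concentration only if intensity holds up. If it drops, leave the library unquenched, provided the untreated half leaves most subunits unmodified. Each chloroacetylation adds roughly 76 Da. If that background is heavy too, reduce the ester or purify.
4. Run the library with solvent and reagent-only controls. Shortlist products that attach just once and outlabel your original compound at 50 µM.
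5. Purify those and confirm labelling before testing inhibition and selectivity.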